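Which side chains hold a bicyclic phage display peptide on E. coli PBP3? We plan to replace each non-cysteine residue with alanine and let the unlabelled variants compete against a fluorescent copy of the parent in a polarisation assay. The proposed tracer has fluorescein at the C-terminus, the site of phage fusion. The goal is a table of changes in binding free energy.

Begin with the signal. If binding leaves brightness unchanged, anisotropy r gives the bound fraction of tracer:

f = (r − r_free)/(r_bound − r_free).

At equilibrium, f = P/(Kd + P), where P is free protein and Kd belongs to the tracer. A useful signal therefore needs protein at around the tracer's Kd.

A competitor lowers that signal by occupying protein. However tightly it binds, it must occupy a substantial share, so the protein concentration sets a floor on the displacement midpoint. A micromolar tracer demands micromolar protein, at which a 2 nM parent and a 50 nM variant would look nearly identical. An important side chain would seem dispensable.

The scan thus depends on the tracer, and the phage-fused end is no guarantee of a good one. Fluorescein there can weaken apparent binding by two orders of magnitude or more relative to an N-terminal label. One PBP3-binding peptide is the whole basis for that observation, too little to predict your better end. The procedure follows:

1. Make the parent with fluorescein at each end separately, and titrate both under identical conditions.

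2. Measure the unlabelled parent by surface plasmon resonance (SPR). Choose the better tracer, redesigning the label if both are far weaker than the parent.

3. Use the lowest protein concentration that gives a reliable signal, and confirm dose-dependent displacement by unlabelled parent.

4. Titrate each variant and fit its dissociation constant, Ki, with a competition model that includes depletion.

5. Calculate ΔΔG = RT ln(Ki,variant/Ki,parent), where RT is 2.48 kJ/mol at 25 °C.

Even about 10 nM protein cannot separate low nanomolar binders. Use competition ratios only when both values clear the floor. Otherwise, try SPR on parent and variant together, and score the substitution once reference-subtracted fits are good and independent repeats agree.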